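A protein left overnight with maleimide dye can become fluorescent even when its intended attachment site, a cysteine, is tied up in a disulfide. The dye slowly reacts with amines instead. The wrongly labeled protein may still respond in a binding assay, so nothing seems amiss.

Acetone, added merely to precipitate histone proteins from a basic solution, can leave them with extra mass peaks that resemble natural variants. Probably the base converts acetone into compounds that attack protein. Each procedure permits a second reaction whose products are easily accepted as genuine.

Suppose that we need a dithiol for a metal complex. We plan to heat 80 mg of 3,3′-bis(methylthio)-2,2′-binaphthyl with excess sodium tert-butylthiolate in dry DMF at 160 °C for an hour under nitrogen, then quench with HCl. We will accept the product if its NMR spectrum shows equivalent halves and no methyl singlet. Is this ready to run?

The plan pairs a powerful reagent with a test that several products could pass. Whenever conditions can affect more than one group, such a test lets side products be counted as successes.

| Role | Labeling | Precipitation | This plan |
|---|---|---|---|
| Treatment | Long dye exposure | Acetone in base | Hot thiolate |
| Extra target | Amines | Probably acetone, then protein | Possibly aryl–sulfur bonds |
| False comfort | Binding signal | Plausible masses | No methyl signal |

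These conditions can turn a 2,2′-bis(methylthio)biphenyl mainly into a dibenzothiophene by removing one sulfur. The binaphthyl also has a sulfur on each side of its central bond, so closure is a reasonable, untested suspicion. We might bottle a thiophene as a dithiol.

Revise the acceptance test first. Unlike the protein procedures, this one has no demonstrated fix, so run a small pilot and establish sulfur count before oxidation state. By soft-ionization accurate mass, the dithiol lies 28.031 below the starting material, the disulfide 30.047, and the fused thiophene 62.019. Treat a strongly deshielded singlet from the protons beside the central bond as an early warning. If sulfur is lost, try shorter or cooler reactions and count again.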